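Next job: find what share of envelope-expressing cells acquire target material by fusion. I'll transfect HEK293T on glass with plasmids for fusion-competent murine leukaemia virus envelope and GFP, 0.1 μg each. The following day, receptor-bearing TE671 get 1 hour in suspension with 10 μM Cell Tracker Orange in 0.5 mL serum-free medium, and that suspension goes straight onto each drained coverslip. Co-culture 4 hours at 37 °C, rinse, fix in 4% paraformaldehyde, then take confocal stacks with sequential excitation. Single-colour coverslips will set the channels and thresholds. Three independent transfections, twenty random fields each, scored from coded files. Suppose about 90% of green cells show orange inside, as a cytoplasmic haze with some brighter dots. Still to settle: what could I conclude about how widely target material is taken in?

I'm comparing green cells in co-culture with a green-only coverslip, and assuming that the only extra source of orange is the target cells. But the targets arrive in their labelling solution, with no wash. The HEK293T therefore spend four hours in whatever remains of the 10 μM Cell Tracker Orange, essentially undiluted.

Could the targets have used it up? They would need to remove nearly all of it, since even a tenth of that concentration can stain cells over four hours. That is unlikely after one hour, particularly without serum to bind it. The remaining dye crosses membranes, reacts with intracellular thiols and survives rinsing and fixation. Direct labelling can give both a cytoplasmic haze and brighter dots where dye accumulates in compartments.

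I also consider GFP bleeding into the orange channel, but sequential excitation and single-colour thresholds should make that small. Those controls cannot expose carryover, because the green-only cells never meet the dye.

So I could conclude nothing about how widely target material is acquired. The 90% most likely reflects direct staining, with any real fusion hidden within it, and I would expect GFP-negative HEK293T to be orange too. I would wash the labelled targets, incubate them for about 30 minutes in complete medium, wash again and add them in fresh medium. Their final cell-free supernatant should leave HEK293T unstained, and GFP-only transfectants would measure envelope-independent transfer. I would then score fusion as shared diffuse green and orange in cells with multiple nuclei, counting dots alone separately.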